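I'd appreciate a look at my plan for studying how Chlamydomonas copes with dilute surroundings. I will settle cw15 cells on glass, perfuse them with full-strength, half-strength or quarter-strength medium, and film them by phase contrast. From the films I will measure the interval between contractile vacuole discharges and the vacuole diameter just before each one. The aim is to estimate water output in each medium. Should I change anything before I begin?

Your strain is suitable. The time to avoid cw15 is when you want cytosolic calcium spikes from a strong hypo-osmotic shock. Loaded with dye, attached to glass and flushed with almost pure water, it shows none that can be detected, so that work calls for walled CC1021 or CC125. You are measuring vacuole cycling, which is similar with or without a wall and does not need those spikes.

Measure the osmolarity of each medium and keep temperature and illumination constant. Allow the same adjustment time after every change of solution. Then follow one vacuole through several complete cycles per cell, filming fast enough to catch it at its largest.

Treating the vacuole as a sphere, calculate its volume as πd³/6, where d is the diameter just before discharge. Divide by the cycle time to get its output, and account for both vacuoles when estimating the total for a cell. Repeat with independent cultures and plot output against osmolarity. Go ahead with cw15.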